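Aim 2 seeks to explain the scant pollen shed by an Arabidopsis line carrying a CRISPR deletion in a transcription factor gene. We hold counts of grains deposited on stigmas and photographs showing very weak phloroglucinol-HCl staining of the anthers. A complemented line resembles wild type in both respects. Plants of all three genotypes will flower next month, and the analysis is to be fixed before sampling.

The primary outcomes will be anther opening and anther contents. Existing data favour no mechanism, because the stain chiefly detects coniferaldehyde and can be nearly absent from lignified anthers that open normally but contain dead pollen. Complementation could be correcting two independent defects.

We will sample at least three plants per genotype. Toluidine blue sections spanning stages 11 to 13 will be scored for septum opening at stage 12, stomium opening at stage 13, and pollen abundance throughout. Intact anthers in Alexander stain will be scored for purple versus green, collapsed grains.

We will conclude failed dehiscence only if opening is absent or delayed with pollen inside. Normal opening with collapsed grains will be classed as pollen abortion, with staining reported separately. Ambiguous material will leave the cause undetermined.

Secondary outcomes will be DAPI nuclear counts, germination in vitro, and seed set after applying wild-type pollen. Endothecium autofluorescence will be imaged in cleared anthers at constant settings, with 405 nm excitation and 420–530 nm collection. A retained signal will suggest altered composition, pending chemical analysis, and a diminished signal will support reduced deposition.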